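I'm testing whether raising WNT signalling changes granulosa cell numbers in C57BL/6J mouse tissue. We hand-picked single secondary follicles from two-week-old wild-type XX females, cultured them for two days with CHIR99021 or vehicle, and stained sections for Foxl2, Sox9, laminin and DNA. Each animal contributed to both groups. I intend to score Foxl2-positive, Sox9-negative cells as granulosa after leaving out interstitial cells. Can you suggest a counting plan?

Your definition is suitable. It becomes unreliable in sex-reversing fetal gonads, such as those of XY Znrf3 mutants, where supporting-like cells expand, express Foxl2 and appear to spread beyond the rete. Counts there need a Pax8 co-stain and remain provisional without single-cell transcriptomes. You, however, picked individual follicles from normal postnatal ovaries. The somatic cells between the oocyte and the basement membrane are already granulosa cells, and there is no expanded fetal population to confuse with them. Go ahead with the stains you have.

1. Code the slides so that the scorer cannot tell the treatment. Decide beforehand how to handle ruptured or degenerating follicles, and record how many occur in each group.
2. Choose the section through the oocyte nucleolus for each follicle, so that the planes are comparable. If you need totals per follicle, use a disector count on systematically sampled sections.
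3. Trace the basement membrane in the laminin channel and count only inside it, omitting the oocyte. This excludes attached theca and stromal cells, some of which can express Foxl2.
4. Set thresholds from negative-control background and hold them constant between groups. A testis section will confirm that the Sox9 antibody works.
5. Score Foxl2-positive, Sox9-negative nuclei as granulosa cells. Note any Sox9-positive or unstained nuclei separately.
6. Report granulosa cells per section, along with follicle diameter. To show whether marker expression is maintained, also give 100 × Foxl2-positive, Sox9-negative nuclei / all somatic nuclei inside the membrane.
7. Average the follicles within each animal and treatment, then compare treated and vehicle values as pairs. Give the mean difference with its confidence interval, using the number of animals as your sample size.

Pay most attention to starting follicle size and section plane, since an imbalance in either can look like a treatment effect. With those matched, you can report the result directly as a granulosa count.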